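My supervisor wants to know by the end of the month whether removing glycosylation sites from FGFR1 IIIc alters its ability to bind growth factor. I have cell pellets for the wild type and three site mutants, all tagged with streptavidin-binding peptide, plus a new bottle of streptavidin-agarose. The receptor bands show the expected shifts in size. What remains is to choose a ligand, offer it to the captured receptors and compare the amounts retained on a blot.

Most people would reach for FGF1, since it binds every FGFR isoform and is less basic than FGF2. Yet FGF1 can bind tightly to streptavidin-agarose on its own. Once I boil the beads, I cannot tell which ligand came from the resin, and every mutant-to-wild-type ratio drifts toward one. I could conclude that the sugars make no difference without having measured receptor binding at all. I am therefore starting with FGF2.

First, I will lyse about two million cells per construct in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, plus protease inhibitors. After brief sonication and clarification, the lysates go onto equilibrated resin for an hour at 4°C, followed by washes in lysis buffer and PBS.

Next, each sample gets 5 µg FGF2, without added heparin, for another hour at 4°C. So does a tube holding the same volume of empty beads. All tubes are washed in lysis buffer with 0.3% Nonidet P-40 and then in PBS, eluted in Laemmli buffer and blotted for FGF2 and FGFR1.

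I will pilot just the wild type and empty beads, adjusting bead volume and wash number until the empty lane is much weaker. Only then will I compare constructs, subtracting the empty-bead ligand signal and dividing the remainder by captured receptor.

Matching values will call for lower doses, because 5 µg in 500 µL is roughly 600 nM and could be saturating. They also will not show that the mutants reach the cell surface, since lysis exposes receptor trapped inside.

The FGF1 background rests on little evidence and has no established explanation. If we later need that ligand for a IIIb construct, I will first test it alone against several supports and blocking conditions.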